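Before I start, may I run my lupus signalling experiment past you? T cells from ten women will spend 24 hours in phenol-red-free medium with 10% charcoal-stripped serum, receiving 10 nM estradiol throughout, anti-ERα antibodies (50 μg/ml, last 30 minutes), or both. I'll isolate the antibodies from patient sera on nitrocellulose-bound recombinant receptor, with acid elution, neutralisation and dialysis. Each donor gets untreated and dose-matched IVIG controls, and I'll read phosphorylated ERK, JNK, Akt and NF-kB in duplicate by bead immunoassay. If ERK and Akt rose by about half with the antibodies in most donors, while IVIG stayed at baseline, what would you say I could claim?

Your antibodies go through a purification that the IVIG doesn't, so my first thought is whether something carried along, such as endotoxin from the recombinant receptor, could raise phosphorylation by itself. For that to explain the result, it would have to survive washing and dialysis and act on T cells within 30 minutes. Endotoxin can survive dialysis, but resting human T cells have very little TLR4 or CD14 and respond poorly to it. You would need appreciable monocyte carryover, and then I'd expect NF-kB and JNK to rise prominently too, which your panel would show. The elution acid is neutralised and dialysed away, anything in the estradiol stock is absent from the antibody-only wells, and the medium is shared with the controls. So contamination is an unlikely explanation.

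If the rise holds in a paired analysis across your ten donors, you can claim that patient-derived, affinity-purified anti-ERα antibodies induce a rapid, modest increase in ERK and Akt phosphorylation in women's T cells in vitro. Flat IVIG shows that simply adding that much IgG doesn't do it, and a rise in the antibody-only wells shows that added estradiol isn't needed. Comparing the combined treatment with each alone will tell you whether estradiol modifies the response.

I'd describe the mechanism as consistent with signalling through membrane-associated ERα, since your evidence for the target is the antibodies' binding specificity. That would be a sound result to report.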